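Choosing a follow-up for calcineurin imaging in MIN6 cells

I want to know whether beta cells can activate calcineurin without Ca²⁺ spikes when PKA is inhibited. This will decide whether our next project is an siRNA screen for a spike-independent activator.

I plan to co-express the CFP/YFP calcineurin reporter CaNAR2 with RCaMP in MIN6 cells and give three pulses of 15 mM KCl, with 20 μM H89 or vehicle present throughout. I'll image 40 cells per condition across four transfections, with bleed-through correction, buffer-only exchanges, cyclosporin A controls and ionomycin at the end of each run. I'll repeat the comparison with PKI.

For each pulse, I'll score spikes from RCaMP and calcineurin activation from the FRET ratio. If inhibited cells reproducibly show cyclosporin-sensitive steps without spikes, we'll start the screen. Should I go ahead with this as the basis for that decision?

KCl at 15 mM depolarizes the cells and opens voltage-gated calcium channels whether or not PKA is active. Inhibiting PKA may shrink that influx, but I would expect some to remain, so everything depends on what a flat RCaMP trace means.

RCaMP suits large transients that fill the cytosol, and its early versions need around a micromolar of calcium for a half-maximal response. Calcineurin can respond to a few hundred nanomolar, or to calcium near a channel mouth that barely moves the cell average. A weakened pulse could therefore activate it without being scored as a spike.

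CaNAR2 widens this gap. It is built from a piece of NFAT and reports the balance between calcineurin and opposing kinases, including PKA. With PKA inhibited, a little phosphatase activity can accumulate into a clear step. Your treatment could thus make calcium harder to see while making calcineurin easier to see, giving exactly your criterion through ordinary calcium signaling. Steps timed to KCl pulses would themselves hint at calcium entry.

Your controls deal well with other explanations. PKI addresses H89's off-target effects, buffer exchanges cover mechanical artifacts, and bleed-through correction covers crosstalk. But cyclosporin only shows that calcineurin is responsible, whatever activated it, and ionomycin only shows that RCaMP can detect a flood of calcium. More cells and transfections would simply reproduce the same detection limit.

I am fairly confident that the positive result you describe could arise with no new activator. The screen would then be likely to return channel subunits, calmodulin and NFAT kinases at considerable expense.

I would not start the screen on this criterion. Run the comparison with two changes. Replace RCaMP with a higher-affinity indicator such as Fura Red or fura-2, redoing the spectral correction, and analyze calcium amplitude continuously. Then include pulses in calcium-free medium with EGTA, applied briefly so that stores stay loaded. If the steps accompany small calcium rises or vanish without influx, residual calcium entry is the likely explanation. Start the screen only if they persist with influx removed and the more sensitive trace flat.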